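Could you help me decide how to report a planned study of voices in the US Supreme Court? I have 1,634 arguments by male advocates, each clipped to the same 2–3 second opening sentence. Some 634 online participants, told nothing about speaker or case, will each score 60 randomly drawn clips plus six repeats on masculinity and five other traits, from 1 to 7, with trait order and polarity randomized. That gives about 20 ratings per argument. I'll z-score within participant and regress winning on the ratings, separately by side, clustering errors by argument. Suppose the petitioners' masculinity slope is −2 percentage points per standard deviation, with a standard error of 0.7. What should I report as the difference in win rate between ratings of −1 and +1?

Report a win rate about 4 percentage points lower for petitioners rated +1 than for those rated −1 (standard error 1.4; 95% interval roughly 1.3 to 6.7 points lower). The ratings are two standard deviations apart, so both the slope and its standard error double.

Could a subset of raters with unusual habits or backgrounds create this association? Their scores would have to track outcomes for reasons unrelated to the voices, which random assignment and blinding make implausible. Z-scoring also removes differences in scale use, and each participant supplies only about 0.2% of the data. Describe the result as an association per individual listener's standardized rating, since that is your predictor.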